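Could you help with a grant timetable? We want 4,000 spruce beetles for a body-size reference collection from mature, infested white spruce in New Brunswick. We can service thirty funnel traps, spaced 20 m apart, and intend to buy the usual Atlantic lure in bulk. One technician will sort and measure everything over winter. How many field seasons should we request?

Before counting seasons, look at the assumption that a product sold for a region suits the animals living there. Pheromone mixtures vary with geography, and commercial formulas do not necessarily track them. When the two diverge, each trap underperforms, and every estimate of time and labour grows accordingly.

Your bulk order probably has this fault. With about 25 beetles per trap at best, you would collect some 750 each time round and request six seasons or more, most of them unnecessary.

Buy MCOL, seudenol and spruce terpenes, and omit frontalin, even though it is the classic attractant. That combination is modelled on eastern beetles' own production and yields about four to eleven times the Atlantic catch. At roughly 95 to 285 per trap, thirty traps should give about 2,850 to 8,550 per season. The range is based on little evidence, so request two seasons and be prepared to finish in one. Have your technician separate out eastern larch beetles first, and base the second year's order on the confirmed spruce beetle count.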